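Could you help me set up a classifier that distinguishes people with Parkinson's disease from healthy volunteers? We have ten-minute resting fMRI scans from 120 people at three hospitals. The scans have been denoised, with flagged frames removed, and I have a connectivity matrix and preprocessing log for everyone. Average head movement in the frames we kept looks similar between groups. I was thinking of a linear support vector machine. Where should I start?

Start by checking whether the matrices encode frame loss, which your classifier could learn in place of disease. Similar retained-frame motion can conceal very different amounts of scrubbing.

Within each hospital, correlate every connection across participants with mean framewise displacement, scrubbed frame count and proportion retained. Your equal scan lengths make the last two equivalent. Permute each measure across people to generate null correlations, and seek over 95% shared area between observed and null densities for every measure.

If one fails, revisit denoising and inspect the scans. Remove corrupted or irreparably misnormalised images, plus anyone whose retention is over three interquartile ranges below the lower quartile or whose motion is that far above the upper quartile. Retest, then consider dropping the lowest-retention people singly until everything passes. Needing many removals means the denoising should change.

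Record overlaps before and after, and freeze the sample before training. Then fit your model, keeping tuning inside cross-validation. The conventional cutoff has not been shown to guarantee unbiased predictions, so also check whether held-out scores track retention within each group.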